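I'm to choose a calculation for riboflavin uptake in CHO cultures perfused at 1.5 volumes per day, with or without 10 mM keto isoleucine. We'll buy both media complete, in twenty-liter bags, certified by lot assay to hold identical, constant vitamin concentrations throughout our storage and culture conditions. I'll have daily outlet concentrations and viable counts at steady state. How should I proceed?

These ingredients will spend days together, and a mixture that changes while waiting delivers less than its starting value promises. Platelets do something comparable, clumping in rotated citrate blood until the count reads low. Here, keto isoleucine can deplete riboflavin by roughly two thirds before cells see it, while sparing thiamine apart from some adducts. That loss would pass for uptake.

But the error requires a gap between the assumed supply and the real one. Our certificates describe the complete media, additive included, over our whole period of use. Riboflavin has thus been measured where it matters, and it matches.

I'll use the ordinary calculation with the certified inlet concentration for both cultures. I'll subtract each outlet concentration, multiply by 1.5 per day, and divide by that culture's viable cell density.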